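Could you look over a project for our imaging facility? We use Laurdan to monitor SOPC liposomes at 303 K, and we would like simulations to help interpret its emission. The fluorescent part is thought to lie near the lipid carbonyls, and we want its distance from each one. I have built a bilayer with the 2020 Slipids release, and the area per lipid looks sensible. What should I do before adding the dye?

First find out whether your model puts those carbonyls at different depths. In POPC, the 2020 release gains accuracy in the headgroup and glycerol while distorting the top of sn-1, whose ester ends up level with that of sn-2. The area stays sensible throughout. Support for this is limited to POPC at one temperature, so test SOPC directly.

1. Simulate dye-free bilayers with the original and 2020 parameters under matching conditions.
2. Measure each ester's mean distance from the midplane. On structural grounds, sn-1 should be closer, by more than the uncertainty from block averaging.
3. Compute S = ⟨3cos²θ − 1⟩/2 for individual C–H bonds, where θ is the angle to the membrane normal. Be suspicious if two hydrogens on C2 or C3 of sn-1 differ by over 0.02.
4. Where NMR values exist, score each chain separately from the headgroup and glycerol, because pooling lets gains conceal losses.

Use the original unless these checks contradict it, bearing in mind its weaker glycerol description. Before assigning Laurdan to one particular carbonyl, see whether that assignment holds in both models.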